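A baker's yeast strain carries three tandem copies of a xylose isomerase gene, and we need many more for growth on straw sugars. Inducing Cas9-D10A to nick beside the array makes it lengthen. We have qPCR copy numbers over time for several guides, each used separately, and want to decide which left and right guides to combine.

Copies accumulate when a replication fork breaks at a nick and restarts out of register. Gain therefore depends on both breakage and productive repair. Adding solo rates assumes that the flanks act independently, but frequent breaks at both ends might obstruct repair. That mechanism is unproven, yet two strong nicks can underperform or fail.

So pair one strong guide with a partner having roughly a third to half its solo rate, measured at their final positions. Try a nearly inactive partner too, since it can multiply the gain. Keep whichever pair adds the most copies per generation.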